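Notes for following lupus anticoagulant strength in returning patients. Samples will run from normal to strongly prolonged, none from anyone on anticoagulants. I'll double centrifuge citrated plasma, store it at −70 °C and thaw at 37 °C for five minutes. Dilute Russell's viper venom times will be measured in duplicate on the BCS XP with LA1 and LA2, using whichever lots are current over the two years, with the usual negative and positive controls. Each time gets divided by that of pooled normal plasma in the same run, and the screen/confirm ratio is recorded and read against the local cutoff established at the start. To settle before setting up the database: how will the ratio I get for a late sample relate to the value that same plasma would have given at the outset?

The ratio reflects how strongly antibody inhibits clotting with the screen's limited phospholipid, relative to the phospholipid-rich confirm reagent. It therefore depends on the reagents as well as the antibody. Residual platelets could mask inhibition, but double centrifugation and storage at −70 °C should make that minor.

Lot changes matter more. Normal plasma lacks the antibody, so normalization corrects shifts in baseline clotting time but cannot correct altered antibody sensitivity. As an illustration, two lots could both give 35 seconds for the pool, yet 70 and 80 seconds for one patient. With confirm unchanged at a normalized 1.1, the ratio moves from 1.82 to 2.08 without any biological change. Differences of that order are plausible and could mimic a trend while negatives stay steady and positive controls remain within broad limits.

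A late ratio therefore cannot be assumed to equal its initial value. Agreement should be best near normal and poorer in strong positives, with the direction and size requiring measurement. The database should hold raw times, reagent lots and pool identity. Each lot change needs cutoff verification and bridging with frozen plasmas spanning the range, allowing a level-dependent correction. Ideally, each patient's stored baseline should be rerun beside the late sample.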